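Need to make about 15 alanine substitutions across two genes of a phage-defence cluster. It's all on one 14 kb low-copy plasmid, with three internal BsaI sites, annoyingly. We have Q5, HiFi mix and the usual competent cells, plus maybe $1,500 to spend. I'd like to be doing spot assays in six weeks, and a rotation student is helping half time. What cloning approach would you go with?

I'd use HiFi to swap mutated fragments into a restriction-cut backbone. That makes the BsaI sites irrelevant and avoids amplifying 14 kb.

- In week one, sequence the parent, order primers and find unique sites flanking each gene, ideally 1 to 3 kb apart. Digest several micrograms of midiprep and gel purify enough backbone for everything.
- In week two, amplify two pieces per mutant with Q5, using 1 ng of template and 25 cycles. Put the mutation in their shared 25 to 30 bp overlap, and reuse outer primers that overlap the backbone. Treat with DpnI and clean up.
- Assemble 100 ng of backbone with a twofold molar excess of each piece for an hour at 50 °C, including a backbone-only control.
- Transform directly into a strain known to keep your cluster intact and active, probably your assay strain, so make competent cells early. A standard cloning strain such as DH10B can yield only inactivated copies, though this depends on the system.
- In weeks three and four, get whole-plasmid sequences for two clones each, since stray mutations can mimic loss of defence. That leaves week five for stragglers.

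Expect roughly $350 for primers and $500 for sequencing. Have the student take two mutants and a wild-type assembly through with you before batching the rest. If even the wild-type clones carry assorted inactivating changes, switch hosts before screening more.

If there are no convenient sites, amplify the backbone in two or three overlapping pieces. If sites lie within about 500 bp of each other, synthetic fragments are affordable and save the PCR work.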